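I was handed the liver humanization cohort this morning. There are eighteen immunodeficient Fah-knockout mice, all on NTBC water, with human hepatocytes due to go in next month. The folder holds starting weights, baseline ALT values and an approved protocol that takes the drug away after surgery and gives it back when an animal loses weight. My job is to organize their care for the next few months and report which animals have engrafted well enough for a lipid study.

I will keep the weight-guided NTBC cycling as written. I would replace it with fixed dates in Fah-knockout rats, whose weight does not reliably follow ALT and AST. Rats typically last only about ten days without the drug, so waiting for the scale tends to rescue them too late. But these animals are mice. They decline over roughly one to two months, which leaves time to see the weight fall and act on it.

Here is what I need to do.

1. I will keep everyone on our usual maintenance water until surgery, and take a fresh reference weight for each mouse.
2. I will write each animal's rescue weight and humane endpoint on its cage card, using the approved limits. Percentage loss is 100 × (reference weight − current weight) / reference weight.
3. I will check cell viability, transplant by our established mouse procedure, and withdraw NTBC as it specifies.
4. I will arrange weighing and health checks throughout withdrawal, including weekends. A mouse that reaches its threshold gets NTBC that day. So does one that is hunched, dehydrated or lethargic, whatever it weighs, and I will call the vet about it.
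5. Once a mouse has completed the recovery period and regained its weight and condition, I will withdraw the drug again. Repeated injury to the host cells is what gives the human cells their growth advantage.
6. I will measure serum human albumin at regular intervals with a human-specific assay, and shortlist animals whose levels keep rising.
7. At necropsy, I will confirm repopulation by staining whole sections from several lobes for a human marker.

Nothing in the folder calls for a new regimen, and concentrations and timings worked out for rats should not be assumed to suit mice. I can draw up the weighing rota this afternoon.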